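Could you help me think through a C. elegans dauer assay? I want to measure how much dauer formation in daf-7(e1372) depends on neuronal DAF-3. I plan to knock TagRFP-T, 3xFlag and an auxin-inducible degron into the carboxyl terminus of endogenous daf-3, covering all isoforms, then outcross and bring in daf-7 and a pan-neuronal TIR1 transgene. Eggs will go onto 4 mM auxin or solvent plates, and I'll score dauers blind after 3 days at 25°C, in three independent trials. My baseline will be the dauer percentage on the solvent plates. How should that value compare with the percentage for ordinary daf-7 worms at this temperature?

At 25°C, daf-7(e1372) animals form dauers almost without exception, and that arrest requires DAF-3. The solvent baseline therefore depends on whether the tagged protein still works and remains sufficiently abundant without auxin.

The first concern is that the tag could weaken DAF-3, partly suppressing daf-7 before any degradation is induced. The fusion is bulky and sits near the MH2 domain, which mediates Smad interactions. However, the Smads that particularly need a free carboxyl terminus are the receptor-regulated ones, which are phosphorylated at a terminal SXS motif. DAF-3 is a Smad4-like protein that does not depend on that mode of activation. Also, 25°C drives this mutant strongly into dauer, so a modest loss of activity should barely move the percentage. Substantial impairment would be needed, and nothing in this design makes that likely.

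The second concern is that TIR1 can degrade some degron-tagged protein without auxin. This could lower neuronal DAF-3 on the solvent plates, but it would also have to remove enough to overcome a nearly saturated dauer signal. Partial leakage is plausible, whereas something approaching a neuronal null is much less so. Plating ordinary daf-7 and the tagged daf-7 strain without TIR1 alongside the experimental strain, all on the same solvent, would distinguish either effect if the baseline came out low.

The solvent baseline should be about the same as that of ordinary daf-7 worms, roughly 90 to 100% dauers after three days, provided the plates stay at 25°C. It is a suitable reference, and a drop on auxin, absent from the strain lacking TIR1, would measure the requirement for neuronal DAF-3.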